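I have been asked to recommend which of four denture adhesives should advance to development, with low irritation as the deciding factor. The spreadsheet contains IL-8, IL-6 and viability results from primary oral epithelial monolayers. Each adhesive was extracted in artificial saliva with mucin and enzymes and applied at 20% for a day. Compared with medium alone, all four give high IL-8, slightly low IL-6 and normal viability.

Before ranking anything, I need to see what their shared solvent does. Complete saliva can itself push epithelial IL-8 up and IL-6 down, possibly burying differences between adhesives. Dropping the proteins would not settle this, since salts alone at 5–20% can raise IL-8 with dose, up to around 15-fold, in viable cells.

I will request blanks at 1, 2.5, 5, 10 and 20% and calculate blank over medium for both cytokines. We will use the highest level within limits set in advance from control scatter. If none qualifies, I favor full-thickness tissue, which shows no consistent IL-8 increase. Its IL-6 can fall, so I would test 20–100% saliva apically against buffer, with air-exposed tissues alongside. These patterns are thinly documented, so our own blanks must decide the recipe, level and model.

Then we will retest the adhesives at one saliva percentage and rank them by extract over matched blank, showing concentrations and vehicle effects too. My recommendation waits until a positive control responds clearly in that vehicle and the order holds across donors.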